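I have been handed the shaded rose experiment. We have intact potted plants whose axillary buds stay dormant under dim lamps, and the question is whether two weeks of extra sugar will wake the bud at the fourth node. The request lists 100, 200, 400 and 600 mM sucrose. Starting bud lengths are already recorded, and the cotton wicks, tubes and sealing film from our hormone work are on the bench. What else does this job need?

It needs a second delivery route. From about 300 mM, sugar can crystallize along cotton even when the wick is protected from drying. If the buds stayed dormant, I could not tell whether the dose had arrived. Dropping the high doses would leave the question unanswered, so only 100 and 200 mM will go by wick.

For 400 and 600 mM, I will use the rachis, the central stalk of the leaf at that node. I will remove all but the two leaflets nearest the stem and put the freshly cut tip straight into a supported 1.5 mL tube of solution. I must keep it submerged, then trim off 0.5 cm after a week to renew the absorbing surface.

The wounds differ, so each route gets its own osmotically matched mannitol controls and its own analysis. Wick-fed benzylaminopurine at 50–500 µM will tell me whether the buds can respond at all.

The concentration limit rests on one cultivar, and second-week uptake is unverified. I will inspect the remaining wicks and weigh the tubes against an evaporation blank, recutting early if uptake stalls.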